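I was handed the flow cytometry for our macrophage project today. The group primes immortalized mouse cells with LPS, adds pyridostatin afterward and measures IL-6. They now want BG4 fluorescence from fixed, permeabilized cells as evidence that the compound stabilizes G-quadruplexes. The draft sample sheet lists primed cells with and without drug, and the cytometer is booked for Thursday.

Every tube on that sheet sees LPS first, which worries me. Earlier or simultaneous LPS can prevent pyridostatin from raising BG4 signal, on a cytometer just as under a microscope. Overlapping histograms would leave me unable to say whether the drug works.

I need unprimed cells given vehicle or pyridostatin, and that pair will carry the claim. I'll match the IL-6 assay's dose and exposure, after confirming that cells tolerate that dose with LPS. I'll gate single cells and divide mean BG4 fluorescence with drug by the vehicle mean in each of three independent experiments. I'm looking for a ratio that stays above one.

I'll keep the primed tubes as secondary samples. This interaction is documented in only one line, and the four conditions will show whether ours behaves similarly.

If the group wants raised fluorescence in activated cells, I'll give drug or vehicle four hours ahead of LPS and ask for IL-6 on that schedule. My report will say that stabilization alone doesn't establish what drives any cytokine change.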